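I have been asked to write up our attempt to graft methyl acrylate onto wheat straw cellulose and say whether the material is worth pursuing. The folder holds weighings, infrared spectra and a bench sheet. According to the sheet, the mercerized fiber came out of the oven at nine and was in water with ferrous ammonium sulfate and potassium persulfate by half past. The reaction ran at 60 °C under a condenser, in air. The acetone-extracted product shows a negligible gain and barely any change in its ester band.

A quick verdict would call the straw unreactive, or blame the air, when this run supports neither claim. The fiber had less than half an hour in water after oven drying. Its pores were probably still collapsed, and mercerizing it earlier is no protection. Fiber that barely grafts in that state can come close to doubling in mass once properly reswollen.

Before I recommend anything, I will stir replicate 0.5 g portions slowly in 100 mL of water each for 24 hours at room temperature. I will graft them without changing the water, beside portions taken straight from dry storage. Both sets will get equimolar iron and persulfate, 0.24 mol/L monomer and two hours at 60 °C in the hood. With condensers fitted, I see no reason to purge.

My comparison will be the percentage gain over starting dry mass, after washing, 72 hours of acetone Soxhlet extraction and drying. A day is only a starting point borrowed from another fiber, so I will extend it until grafting plateaus. If the straw still fails, I will review temperature, persulfate and time ahead of oxygen.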